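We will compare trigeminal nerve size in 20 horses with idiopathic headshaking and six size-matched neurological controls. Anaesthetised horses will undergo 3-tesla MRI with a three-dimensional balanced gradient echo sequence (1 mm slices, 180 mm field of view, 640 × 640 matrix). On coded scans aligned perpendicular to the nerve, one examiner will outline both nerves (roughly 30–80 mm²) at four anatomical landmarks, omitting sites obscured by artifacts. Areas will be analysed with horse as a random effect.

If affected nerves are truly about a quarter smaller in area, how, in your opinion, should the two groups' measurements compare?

The main technical question is whether blurring at the nerve boundary could hide a 25% loss of area. A 180 mm field across 640 pixels gives a pixel width of about 0.28 mm, so each cross-section contains roughly 380–1,000 pixels. Treated as circles, these nerves are about 6–10 mm across. Losing a quarter of the area reduces diameter by 13%, which is roughly 0.8–1.3 mm, or three to five pixels. That is measurable, and perpendicular 1 mm slices keep partial volume effects small. Any habit of outlining generously or tightly applies to both groups because the scans are coded, and would change their ratio only slightly.

Omitting obscured sites loses some data, but artifacts arise mainly from neighbouring bone and air and have no evident reason to favour either group. The random effect correctly prevents up to eight measurements per horse from being counted as independent animals. Six controls limit precision: assuming, roughly, 10–15% variation between horses, the standard error of the group difference would be about 5–7% of the control mean, still well below the proposed effect.

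Affected horses should therefore measure about a quarter smaller than controls at corresponding landmarks, for example 45 mm² against 60 mm². Some individuals may overlap, but the group difference should be evident and will probably be statistically significant.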